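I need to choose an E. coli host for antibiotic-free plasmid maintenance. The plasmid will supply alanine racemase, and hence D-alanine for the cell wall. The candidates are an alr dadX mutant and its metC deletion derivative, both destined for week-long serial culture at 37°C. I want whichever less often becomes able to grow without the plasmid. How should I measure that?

My instinct is to count colonies, but that asks two things of a cell: that it has the property I care about, and that it survives my plate. Whenever a signal needs a second ability, real positives lacking it get recorded as nothing. Toxicologists meet this in kidney cells, which can die without releasing more of the injury marker KIM-1, possibly because shedding it is a separate step.

My positives are cells that scrape together their own D-alanine. Their walls may be poor, and on LB they probably burst. I would underestimate escape, perhaps unequally in the two hosts.

In fact, osmoprotective agar can recover roughly tenfold more D-alanine escapees than LB, and the clear advantage of deleting metC on LB can lose significance there. So I will use both media. For the protective one, I'll autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. Washed, independent, plasmid-free cultures will go on each, with and without 200 µg/mL D-alanine. I'll count until numbers plateau, restreak on the medium of origin, and compare the hosts by their highest escape frequencies.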